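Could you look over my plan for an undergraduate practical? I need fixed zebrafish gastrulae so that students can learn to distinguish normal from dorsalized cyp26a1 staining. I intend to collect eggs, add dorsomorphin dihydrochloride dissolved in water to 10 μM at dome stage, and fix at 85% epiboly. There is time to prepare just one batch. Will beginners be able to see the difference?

Add one step: take the chorions off before dosing. Otherwise your two sets may look alike, as intact embryos reportedly respond much more weakly. Around 3 hours after fertilization, swirl both sets in 0.5 mg/mL pronase, stopping when chorions start collapsing. Give three E3 washes and keep them submerged in agarose-coated dishes. Your planned dose should then dorsalize moderately, removing the ventral cyp26a1 domain, so direct students there. This advice rests on one group's unquantified experience, which you can check by also staining treated and untreated intact siblings.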